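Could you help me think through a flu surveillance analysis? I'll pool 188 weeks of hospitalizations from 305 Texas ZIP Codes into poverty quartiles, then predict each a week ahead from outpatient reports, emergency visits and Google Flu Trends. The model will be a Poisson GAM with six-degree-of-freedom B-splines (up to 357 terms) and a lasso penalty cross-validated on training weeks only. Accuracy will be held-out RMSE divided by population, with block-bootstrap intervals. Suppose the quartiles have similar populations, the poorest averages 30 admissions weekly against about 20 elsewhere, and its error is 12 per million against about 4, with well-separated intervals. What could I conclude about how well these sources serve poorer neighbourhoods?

You could conclude that these sources, used in this model, forecast influenza hospitalizations substantially less accurately for the poorest quartile. The error is three times as large per resident, in the population that also has the highest hospitalization burden.

The main thing to size up is whether more admissions would produce that error automatically. Larger counts fluctuate more in absolute terms, and dividing by population does not remove this. With Poisson noise, however, error grows with the square root of the mean, so 30 admissions against 20 would raise it by a factor of about 1.2, taking 4 per million to roughly 5. Even if error rose in direct proportion to admissions, you would expect about 6 per million. You have 12. Relative to its own average admissions, the poorest quartile's error is still about twice that of the others, so the higher burden explains only part of the gap.

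The large number of spline terms does not undermine the comparison. The lasso shrinks the model, its penalty is chosen using training weeks only, and every quartile is scored on held-out data under the same procedure. The block bootstrap allows for dependence between neighbouring weeks, so well-separated intervals are good evidence that the difference exceeds sampling variation.

I would report the errors of 12 and 4 per million with their intervals, together with the admission rates and the roughly twofold difference in relative error. The comparison does not identify the mechanism, such as differences in access to outpatient care, internet searching or the timing of local epidemics. Its practical meaning is clear, though: a health department relying on these forecasts would have its least accurate warning of next week's admissions in the neighbourhoods with the greatest need.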